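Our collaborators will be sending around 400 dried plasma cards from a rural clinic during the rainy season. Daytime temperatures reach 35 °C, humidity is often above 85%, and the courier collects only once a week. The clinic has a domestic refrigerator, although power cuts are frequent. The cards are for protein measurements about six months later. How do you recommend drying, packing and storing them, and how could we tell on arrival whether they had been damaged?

I would dry the cards thoroughly, seal them with plenty of desiccant, and freeze them on arrival. Moisture is the main threat, and many proteins tolerate a week of warmth if kept dry.

1. Dry the cards horizontally, away from sun and insects. At 85% humidity, air drying will not finish the job, so after about an hour, rack them overnight in an airtight box with several hundred grams of silica gel. Replace the gel when its indicator changes.
2. Pack each card in a foil barrier bag with about 5 g of fresh desiccant and a humidity indicator card. Heat seal if possible, and record collection and packing times.
3. Keep the bags in an airtight box in the refrigerator. Power cuts matter little while the bags stay sealed, but always let them reach room temperature before opening to avoid condensation. If the refrigerator leaks or sealing is unreliable, use a desiccated box in the coolest room.
4. Ship weekly in an insulated box with a temperature logger, out of the sun.
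5. On arrival, inspect the cards, renew the desiccant and store at minus 80 °C. Minus 20 °C is a reasonable alternative for many proteins.

Read each humidity indicator immediately on opening. Flag readings above 30%, broken seals, mold, tide marks or red plasma zones, which suggest hemolysis or failed separation.

Cards can look perfect and still have deteriorated, so the best check is a traveling control. Prepare cards from one plasma pool, freeze some as references, and have others spend the week at the clinic and return with each shipment. Assay them side by side for your targets and investigate losses beyond about 15 to 20%. Drying a few pooled plasma controls at the clinic also tests that step.

Before starting, hold packed trial cards at 40 °C for two weeks. Any target that fails will need cold transport or frozen liquid plasma.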